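## Live disc tissue that reads dead

In bovine intervertebral disc, direct staining with Calcein AM and ethidium homodimer-1 (EthD-1) misses most live outer annulus cells, even in small pieces. EthD-1 still labels damaged cells, and unstained cells drop out of the count, so healthy tissue reads almost entirely dead. Sparse green among red is therefore unsafe evidence of death. A dead control cannot reveal this failure, because it should lack green anyway.

## Digest, then stain

Collagenase pretreatment raises apparent viability in healthy outer annulus from a few percent to about 90%, close to what collagenase-free assays give.

1. Include fresh live and killed controls for every region. To kill tissue, snap-freeze in liquid nitrogen and thaw at 37°C twice, then incubate in 15 mL PBS at 56°C for 24 hours. Freeze-thawing at −20°C leaves variable calcein signal.
2. Remove bone and cut 3–5 mm pieces.
3. Incubate in 1 mg/mL Collagenase P in serum-free high-glucose DMEM for 1 hour at 37°C.
4. Stain in 1 mL serum-free medium with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C in darkness.
5. Wash twice in PBS and image immediately by confocal microscopy, at constant settings chosen using both controls.
6. Count at least three images per piece. Percent viability is 100 × green/(green + red).

## A possible explanation

Calcein AM may penetrate dense matrix less readily than EthD-1, with collagenase loosening that barrier. Alternatively, surface cells may use up the dye, with collagenase altering their metabolism, in which case density would not predict which other tissues need it. Pretreatment works in bovine disc either way.

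## Checking a different system

Stain fresh pieces with and without collagenase: skip digestion if both read high, and adopt it if only digested pieces do and a digested dead control reads near zero. If both read low, use MTT/DAPI metabolic staining to distinguish tissue damage from staining failure.

## Where this applies

The failure occurs in fresh and overnight-cultured bovine tail discs, most severely in outer annulus. Nucleus pulposus stains well directly, though digestion helps there too. Human or degenerate discs, longer cultures, tendon, cartilage and scaffolds are untested, so low readings there need a live control before interpretation.

Digestion may distort later histology. Small pieces make regional mapping difficult, so use MTT/DAPI on disc quarters for that. For routine Calcein AM/EthD-1 staining of bovine disc, pretreat with Collagenase P and run fresh live and dead controls for every region.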